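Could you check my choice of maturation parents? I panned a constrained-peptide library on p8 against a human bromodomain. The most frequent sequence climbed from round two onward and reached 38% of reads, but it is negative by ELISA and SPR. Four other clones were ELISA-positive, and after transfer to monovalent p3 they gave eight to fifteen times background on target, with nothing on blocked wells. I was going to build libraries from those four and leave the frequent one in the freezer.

Go ahead with those four. A dominant, assay-negative clone merits rescue when all available hits are very weak, because p8 avidity can enrich a useful parent whose binding escapes detection. Your four already give strong, specific signals on monovalent p3, so further work on p8 is probably unnecessary.

Build the libraries directly on p3. Softly randomize the binding loops with 70:10:10:10 nucleotide mixtures, which change roughly half the residues, and tighten selection over successive rounds. Measure several folded synthetic descendants by SPR, since similar ELISA signals can conceal very different affinities.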